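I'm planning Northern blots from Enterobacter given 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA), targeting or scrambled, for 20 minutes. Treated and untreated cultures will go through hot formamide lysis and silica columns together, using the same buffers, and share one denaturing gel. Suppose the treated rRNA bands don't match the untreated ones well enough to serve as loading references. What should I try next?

Best answer: People will suggest RNase in your buffers, but those are shared, so the untreated RNA would suffer too.

Processing samples together doesn't make their processing equivalent when some contain an added compound. A treatment can change how a preparation performs, leaving a difference that was never present in the cells. Repeating the same preparation will then just reproduce it.

Your added compound is Tat-PNA, and the step I'd suspect is lysis. In Salmonella, this combination with hot formamide gives 23S and 16S bands at distinctly wrong apparent sizes, even after a column. Gentle lysozyme lysis followed by the same column gives normal ones. The mechanism hasn't been established, and Enterobacter may differ, but you could waste weeks on cleanup kits or decide wrongly that the conjugate harms ribosomes.

So vary the lysis and hold the columns constant. Do this on cells treated with each complete conjugate. Free Tat or a spare conjugate with another carrier could pass the test and tell you nothing.

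Keep half of each culture for formamide. Stabilise the rest with RNAprotect Bacteria, pellet it, and incubate in TE, pH 8.0, with 0.5 mg/mL lysozyme for 5 minutes at room temperature, vortexing three times. Add 3.5 volumes of RLT. Take both preparations through miRNeasy columns at 60% ethanol and compare equal loads. If formamide lysis is responsible, the lysozyme samples should align with untreated RNA, and that is the preparation to blot.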